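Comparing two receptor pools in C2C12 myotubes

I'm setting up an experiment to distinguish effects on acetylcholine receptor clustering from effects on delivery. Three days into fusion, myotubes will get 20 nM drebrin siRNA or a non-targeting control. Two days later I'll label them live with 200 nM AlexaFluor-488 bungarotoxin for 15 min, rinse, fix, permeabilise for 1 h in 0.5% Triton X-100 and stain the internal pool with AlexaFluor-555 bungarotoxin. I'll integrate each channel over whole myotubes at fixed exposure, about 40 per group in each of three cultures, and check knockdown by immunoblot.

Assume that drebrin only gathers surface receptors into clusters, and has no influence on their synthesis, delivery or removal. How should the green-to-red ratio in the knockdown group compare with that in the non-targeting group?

Bungarotoxin is a roughly 8 kDa protein that cannot cross intact membranes and binds muscle acetylcholine receptors almost irreversibly. At 200 nM for 15 minutes, the green toxin should occupy nearly all surface sites, leaving the red toxin to label those exposed by permeabilisation. Integrated over a whole myotube, the ratio therefore tracks surface receptor number relative to internal receptor number, however the surface receptors are arranged.

Could green toxin that sticks to cells or enters by pinocytosis distort this? It would have to rival the receptor signal or differ appreciably between groups. At 200 nM there are about 120 toxin molecules per cubic micrometre, so even taking up 1% of the cell's volume would add only a few molecules per square micrometre of surface, against roughly a hundred or more receptors. Rinsing removes most loosely stuck toxin while leaving receptor-bound toxin in place, and both groups share the small remainder. It won't change the comparison.

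**The green-to-red ratio should be about the same in both groups**, giving a knockdown value near 1 when normalised to the non-targeting control. With synthesis, delivery and removal unchanged, neither pool changes size. What changes is the green pattern: knockdown myotubes should have fewer or weaker clusters, with the same total fluorescence spread more diffusely over the membrane.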